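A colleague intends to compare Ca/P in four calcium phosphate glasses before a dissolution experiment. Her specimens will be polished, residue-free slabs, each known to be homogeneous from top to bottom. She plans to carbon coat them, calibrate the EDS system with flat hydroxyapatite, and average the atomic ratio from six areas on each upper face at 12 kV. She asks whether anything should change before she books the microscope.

Her plan is sound. Measuring from above becomes a concern when ranking calcium phosphate coatings anodized onto titanium, which can read several tenths higher that way than in cross-section. Depth blending and removable calcium-rich residue are both possible explanations, with neither confirmed. Her slabs are homogeneous, polished and free of residue, so a cut would simply reveal more of the same glass. Calibration and repeated areas are already covered. She should book the session, measure the upper faces, and report each glass's mean ratio with its scatter.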